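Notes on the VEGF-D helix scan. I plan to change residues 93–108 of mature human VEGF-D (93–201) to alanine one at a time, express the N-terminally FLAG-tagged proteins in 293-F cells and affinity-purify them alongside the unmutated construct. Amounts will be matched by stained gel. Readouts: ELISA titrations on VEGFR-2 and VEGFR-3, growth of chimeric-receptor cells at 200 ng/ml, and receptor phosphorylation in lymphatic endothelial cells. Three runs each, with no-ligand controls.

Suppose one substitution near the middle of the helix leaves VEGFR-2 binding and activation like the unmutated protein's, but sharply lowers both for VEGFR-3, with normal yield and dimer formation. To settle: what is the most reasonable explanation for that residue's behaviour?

Let's follow the mutant protein from synthesis to receptor. It folds, dimerises, is secreted, spends days in warm medium and then goes through elution and storage. It could unfold, aggregate or be clipped along the way, and a stained gel would not tell us how much remains active. But the same preparation gives a normal VEGFR-2 titration, so general damage large enough to explain a sharp VEGFR-3 loss is very unlikely. Trimming of the helix could be more selective, but it would remove the FLAG tag, so molecules clipped in culture would largely be left behind at purification.

Next our molecule meets a receptor, carrying that charged tag beside the helix. Could the tag distort binding? It might shift absolute affinities, but the unmutated protein carries it too and activates both receptors. To create our result, it would need to interfere only with this substitution and only at VEGFR-3. For a flexible tag roughly two helical turns from the changed residue, that is much less likely than the simple loss of a useful side chain.

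Finally, the molecule spends minutes on endothelial cells and days in the growth assay. At 200 ng/ml, roughly 5 nM dimer, the response might be near saturation and conceal a modest VEGFR-2 defect. However, the ELISA titration would reveal a substantial affinity loss, and the short phosphorylation assay leaves little time for decay. All three readouts point the same way.

We should read this residue as a selective determinant of VEGFR-3 binding, with its side chain largely dispensable for VEGFR-2. Most likely it contacts VEGFR-3 or holds the local helix in the position that receptor needs, and weaker activation follows from weaker binding. Distinguishing direct contact from local positioning would take structural evidence, but the receptor-selective interpretation stands.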